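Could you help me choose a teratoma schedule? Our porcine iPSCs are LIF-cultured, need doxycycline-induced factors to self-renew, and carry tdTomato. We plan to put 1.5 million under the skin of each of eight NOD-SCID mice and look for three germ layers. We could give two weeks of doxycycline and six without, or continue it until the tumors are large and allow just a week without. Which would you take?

Rejection of pig cells is the usual fear, but your NOD-SCID hosts lack functional T and B cells, so it needn't drive this choice.

I would look at how long the graft must last without its growth signal. Cells that need a signal in the dish may go on needing it in an animal, so time allotted to maturation becomes time spent shrinking. Pig tumors of this kind can lose half their diameter within a week of withdrawal, probably through continued reliance on the transgenes. Your first schedule would impose that on a tiny graft and risk a false negative.

Take the second. Supply 2 mg/mL doxycycline in drinking water until each tumor is nearly 10 mm, within humane limits. Budget roughly seven weeks, an estimate based on one line. Measure daily after stopping, and harvest at seven days, or as soon as the diameter halves or reaches 5 mm. Short as that sounds, βIII-tubulin, smooth muscle actin and SOX17 can already be detectable in donor cells after a week.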